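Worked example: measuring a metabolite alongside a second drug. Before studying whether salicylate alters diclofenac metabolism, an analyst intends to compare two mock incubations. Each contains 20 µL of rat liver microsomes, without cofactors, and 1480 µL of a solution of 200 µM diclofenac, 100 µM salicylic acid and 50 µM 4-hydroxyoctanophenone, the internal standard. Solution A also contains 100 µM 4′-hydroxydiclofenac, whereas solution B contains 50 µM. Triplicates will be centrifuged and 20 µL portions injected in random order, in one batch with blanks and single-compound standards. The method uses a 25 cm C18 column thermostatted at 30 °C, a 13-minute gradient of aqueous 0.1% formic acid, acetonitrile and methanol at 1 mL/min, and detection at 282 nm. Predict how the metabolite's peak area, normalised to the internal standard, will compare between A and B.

The normalised metabolite peak area in A will be about twice that in B.

Both solutions are diluted by the same factor, 1480/1500, giving 98.7 µM metabolite in A and 49.3 µM in B, with identical concentrations of internal standard. The injections deliver about 2 and 1 nmol of metabolite, ordinary loads for an analytical column, at which UV peak area should be proportional to amount. Without NADPH, the microsomal cytochromes P450 cannot make more metabolite from diclofenac, so there is also no turnover for salicylate to alter.

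The other compounds should not distort the measurement. On C18 with an acidic gradient, salicylic acid is expected to elute well before 4′-hydroxydiclofenac, and the more hydrophobic diclofenac after it. The single-compound standards will locate each peak, including the internal standard, and the blanks will show any background.

One might wonder whether a few degrees of drift in column temperature could change the areas. Such a shift would typically move retention times by a few percent and slightly alter peak widths, but at constant flow, area depends chiefly on how much absorbing compound passes through the detector. To change the comparison, temperature would have to merge peaks or affect A differently from B. Here the column is held at 30 °C and the samples are run in random order in one batch, so any remaining fluctuation is small and shared. It is negligible beside a twofold difference in concentration.

Thus, if B gives a metabolite to internal standard area ratio of R, A will give approximately 2R, with triplicates probably agreeing within a few percent. The diclofenac, salicylic acid and internal standard peaks will each be essentially the same in both.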